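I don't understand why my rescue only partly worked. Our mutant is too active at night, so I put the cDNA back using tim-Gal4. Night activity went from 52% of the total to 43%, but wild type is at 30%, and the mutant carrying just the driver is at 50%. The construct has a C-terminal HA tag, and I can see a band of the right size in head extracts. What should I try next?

My first bet is that tim-Gal4 doesn't supply the protein in the right cells or at the right level. Against the driver control, you've closed about a third of the gap, and a band in head extracts can't tell you where the protein is, since this driver is also active in the eyes and glia. First check that the improvement holds across independent crosses, and compare absolute day and night counts, because a percentage can fall just through more daytime activity.

The most useful next run compares tim-Gal4, nSyb-Gal4 and a ubiquitous driver such as da-Gal4, all in the mutant background. Use about 32 flies per genotype, and include each driver alone and the UAS alone, which can leak enough to rescue a little. Better rescue with a broader driver suggests that the gene is also needed outside clock cells. A Gal4 insertion in the gene itself is better still, if one exists. Staining brains for HA and PER will show whether the clock neurons actually make your protein.

Include tim-Gal4 driving UAS-lacZ, and ideally UAS-luciferase, in the mutant too. With this driver, even an unrelated protein can shift day/night activity, which could mask or mimic some rescue, so judge your 43% against those flies as well.

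Test dose alongside this by comparing one and two UAS copies. Better rescue with two means you need more protein. Also express the construct in wild type, because if that raises night activity more than lacZ does, you may be overshooting and need a weaker driver or a lower temperature.

If every driver and dose stalls near 43%, suspect the construct. A C-terminal tag can impair a protein of the right size, particularly if that end carries a targeting or binding motif, and a single cDNA may miss a necessary isoform. Try an untagged version at the same landing site, or fall back on a genomic rescue construct, which restores native isoforms and daily regulation.

Finally, some of the excess may come from genetic background. Set up the mutant over a deficiency or an independent allele now, since it takes only one cross. If those flies also sit near 43% when rescued, the remaining defect is probably real, but if they reach 30%, backcross your stock for five or six generations.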